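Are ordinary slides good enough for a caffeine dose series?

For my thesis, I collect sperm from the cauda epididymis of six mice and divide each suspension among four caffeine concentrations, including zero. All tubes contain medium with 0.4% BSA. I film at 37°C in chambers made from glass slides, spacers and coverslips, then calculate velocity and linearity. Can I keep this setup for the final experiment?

Your sperm come from the epididymis, and with BSA in every tube, ordinary glass should be fine. It is ejaculated mouse sperm, such as those flushed from a mated female, that commonly stick by their heads despite albumin and need a tested nonadhesive surface. Epididymal cells seldom do so in this medium, so a coating would add little. Keep your setup, match the exposure time across doses and spot-check the tracks as usual. Then compare velocity and linearity across concentrations within each mouse, treating the six animals as your replicates.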